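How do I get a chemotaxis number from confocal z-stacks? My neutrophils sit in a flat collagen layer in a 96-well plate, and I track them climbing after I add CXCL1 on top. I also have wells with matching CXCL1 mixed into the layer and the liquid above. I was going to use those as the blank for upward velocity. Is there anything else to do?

**Best answer:** Matching added concentrations doesn't guarantee matching free concentrations. If collagen holds back some CXCL1, your blank also attracts cells upward, and blanking throws away signal.

Keep those wells for asking how much faster cells move than without CXCL1. For direction, take upward velocity in top-dosed wells minus that in chemokine-free wells, which should be about zero. Then load only the layer and look for downward movement.

The evidence is slim, comes from droplets, and doesn't establish binding, so check whether your matched wells drift and show that alongside your result.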